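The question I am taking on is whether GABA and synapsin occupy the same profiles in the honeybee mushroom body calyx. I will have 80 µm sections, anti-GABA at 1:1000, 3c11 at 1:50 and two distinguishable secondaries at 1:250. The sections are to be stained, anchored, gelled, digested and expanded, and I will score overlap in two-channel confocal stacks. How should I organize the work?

The usual approach is to stain once and assume that proteinase K leaves little worth staining again. Its weakness is that expanded samples are generally dimmer, and a faint channel could make me miss real overlap. Repeating the antibodies after digestion improves the signal, though the case for it is anecdotal and does not tell me which of my two antibodies will benefit.

First, I will stain as usual at 4 °C, allowing four to five days for GABA primary, two for synapsin primary and two for the secondaries. I am keeping this round because staining solely after digestion has not been shown to be enough.

Second, I will anchor, gel and digest overnight at room temperature in 8 U/ml proteinase K.

Third, before expanding, I will repeat the primaries and secondaries at their original dilutions, durations and temperature. Restaining after expansion seems, informally, to give similar brightness, so I see no reason to wait.

That adds up to a week and another batch of antibodies, so my fourth step is to expand and evaluate one pilot brain before processing the others. It will provide a gel stained once, a gel restained with secondaries alone, a gel restained with everything, and a control given both secondary rounds without any primary.

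Fifth, I will image these at matched settings and depth. I must stay near the surface, since the GABA antibody reaches only about 10–20 µm into the original section.

Sixth, I will measure each gel's expansion. The linear factor can range from just over two to about four and a half, and greater swelling dilutes the label, so each gel needs its own correction.

Finally, I will judge each channel separately, looking for brighter expected structures and a dark control. If the full repeat is best, I will use it throughout. If secondary alone equals it, I will omit the second primary. If specific signal does not increase, I will stain once and score overlap that way.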